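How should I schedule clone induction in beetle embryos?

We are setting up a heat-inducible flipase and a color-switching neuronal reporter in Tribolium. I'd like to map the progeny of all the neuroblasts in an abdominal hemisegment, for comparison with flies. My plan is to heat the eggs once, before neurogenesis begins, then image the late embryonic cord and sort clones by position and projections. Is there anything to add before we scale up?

Add a separate batch heated around the time your last neuroblasts delaminate, and check its yield before committing to one pulse.

The reason comes from Flybow with hs-mFlp5 in the Drosophila embryonic cord. An early shock there gives too few clones from six late-delaminating neuroblasts, roughly a fifth of the lineages. Shocking other embryos at stage 11 brings those in. It hasn't been established that this carries over to other insects or constructs, but if it does, you could mistake a labeling gap for an evolutionary loss.

Here is how to find out.

1. Make short egg collections and stage them by beetle morphology. Don't copy the fly timings.
2. Split siblings three ways. Heat one set at your planned time, heat another once during the final wave of delamination, and leave the third unheated. Use the same beetle-appropriate pulse for both heated sets.
3. Image everything at the same developmental stage.
4. For every target lineage, divide the clones found by the embryos examined in that set.
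5. Look at the unheated set first. If it has plenty of clones, solve the leak before interpreting the others.
6. Compare early and late yields lineage by lineage. If one is rare in both, try heating closer to its own delamination. That is only a sensible thing to try, with no assurance of success.

This tells you whether your early pulse misses lineages. It won't tell you why.

Also watch for incomplete clones. In flies, early neuroblasts usually lack labeled first-born cells, including aCC and pCC, and the later shock does not bring them back. Before claiming that a beetle lineage lacks a neuron, check it by labeling single neuroectodermal cells with DiI.

Budget for two batches. Scale up both if any lineages come chiefly from the late one, and scale up the early one alone if it covers your whole list.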